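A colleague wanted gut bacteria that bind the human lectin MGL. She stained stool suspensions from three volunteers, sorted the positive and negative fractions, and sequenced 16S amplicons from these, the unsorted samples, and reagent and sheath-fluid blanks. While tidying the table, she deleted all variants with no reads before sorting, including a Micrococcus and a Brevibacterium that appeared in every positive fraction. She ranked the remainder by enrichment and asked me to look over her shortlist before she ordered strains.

Her ranking can stand, but the strain order is incomplete. Sorting can raise a rare binder above the detection limit, so the deleted rows may contain exactly what she wants. Both genera suggest skin, yet even an intact cell from someone's hand can enter the positive gate because it binds MGL.

I would restore the recurring variants as a second list, without scores, since any pseudocount would determine their rank. She should demote those found at similar levels in the blanks or in negative fractions of matched cell number, because reagent DNA also recurs across volunteers. She should then culture candidates from both lists, including each species that a variant matches.

Each culture needs flow cytometry at the sorting concentration of MGL and across a titration, with unstained and detection-antibody-only controls. Binding counts as specific if it falls with 100 mM GalNAc and, separately, with 10 mM EGTA. Any restored species that passes is a binder detected only after sorting. Calling it a gut resident would require independent evidence, such as targeted qPCR on the stool.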